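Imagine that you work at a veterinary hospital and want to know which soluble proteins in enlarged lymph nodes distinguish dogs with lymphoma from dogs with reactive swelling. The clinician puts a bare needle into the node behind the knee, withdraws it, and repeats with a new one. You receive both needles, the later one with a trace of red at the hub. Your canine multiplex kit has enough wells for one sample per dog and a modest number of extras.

Most of you would choose the earlier needle. But think about volume. You are washing microliters into a milliliter, and if that needle collected little, your assay sees mostly buffer. The second puncture tends to give a richer, steadier profile, perhaps because the first loosens tissue, although that explanation is untested.

So wash each needle four times with 1 mL of ice-cold PBS, keeping every wash apart. Spin for five minutes at 400 g and freeze the supernatants at −80°C. Your starting choice is the second needle's first wash. Adding later washes only weakens it.

What about the red? Fill an identical needle with that dog's blood, wash it with 1 mL, and treat it the same way. If a protein appears in the aspirate but not in a whole needleful of blood, carryover is a poor explanation.

Now, the evidence is slim and comes from healthy human necks. For diseased canine nodes, spend your extra wells comparing both first washes on total signal, proteins absent from blood, and agreement among dogs with the same diagnosis.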